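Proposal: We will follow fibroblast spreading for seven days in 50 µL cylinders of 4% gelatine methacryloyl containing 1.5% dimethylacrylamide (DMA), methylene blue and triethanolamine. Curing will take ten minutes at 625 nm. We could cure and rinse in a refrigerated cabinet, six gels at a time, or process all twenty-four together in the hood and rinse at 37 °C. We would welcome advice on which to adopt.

Review: Many readers will ask about ultraviolet damage in a photocured gel, but your lamp is red, so that objection falls away. My attention goes to the gap between the material becoming firm and its becoming clean. A short polymerisation can leave much of its starting material dissolved around the cells. They go on absorbing it after the sample looks finished, and warmth probably hastens the uptake.

Your cylinders can leave the lamp with most of their DMA unreacted. The hood route exposes cells to it at room temperature, then heats them before it has diffused away. Even at 1.5%, expect to lose something like half. You would be describing spreading among scattered survivors, and might judge a good matrix to be a poor one.

Please adopt the cabinet. Fibroblasts tolerate DMA much better at 4 °C, and finishing sooner is no substitute. The evidence is modest, but it concerns your chemistry. Harvest cells afresh for each batch of six, since hours of waiting harm them even on ice. Cast in chilled moulds, cure at 4 °C, and rinse there twice for ten minutes with about 3 mL of cold medium per gel. The cylinders should reach 37 °C only after a further medium change.

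Spreading also responds to mechanics. Your recipe should reach a similar stiffness at either temperature, but some more concentrated gelatine methacryloyl gels come out stiffer when chilled before curing. Give all four batches the same chilling time, and report the measured modulus.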